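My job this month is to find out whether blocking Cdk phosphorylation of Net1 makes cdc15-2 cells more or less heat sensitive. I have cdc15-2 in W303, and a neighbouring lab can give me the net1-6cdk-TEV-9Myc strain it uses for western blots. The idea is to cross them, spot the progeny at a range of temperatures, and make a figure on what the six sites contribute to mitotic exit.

My figure will be about six substitutions, but the blotting strain also brings a tag and its own history. That matters here. Untagged net1-6cdk suppresses cdc15-2 in W303, while a brief report has the tagged version worsening it. The tag might do that, alone or with the substitutions, or the strains might differ somewhere unseen. The quick cross could give me the opposite conclusion.

So I'll first put only the substitutions into native NET1 in our W303, by delitto perfetto, and sequence it. In synchronized cells at 25°C, I should see spindles start elongating before Cdc14 leaves the nucleolus, with release about 10–12 minutes late. Tagged versions block early release too, so that assay can't clear the borrowed strain.

Then I'll cross both versions to cdc15-2 in the same background, grow cultures at 23°C, and spot tenfold dilutions of doubles and singles together, at temperatures revealing rescue or worsening. If the versions disagree, I'll add tagged wild-type NET1 and independent isolates. Either way, my figure's conclusion will come from the untagged allele.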